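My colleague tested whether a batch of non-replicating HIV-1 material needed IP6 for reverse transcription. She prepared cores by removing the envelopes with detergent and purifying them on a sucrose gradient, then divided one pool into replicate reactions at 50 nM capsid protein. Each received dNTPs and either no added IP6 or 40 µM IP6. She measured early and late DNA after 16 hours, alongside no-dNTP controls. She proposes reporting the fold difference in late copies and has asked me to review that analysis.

Most people would divide late copies with IP6 by late copies without it, and that is the right analysis here.

The comparison can mislead when enveloped particles are opened with very little melittin, below roughly 2.5 µg/mL at 50 nM capsid protein. Such particles can make late DNA without added IP6, possibly because residual membrane protects the core, although the evidence is limited. In that setting, one titrates melittin with and without IP6 before interpreting the ratio. Her cores, however, were stripped with detergent and purified. They have no envelope to permeabilize, so a melittin series would serve no purpose.

She can proceed as usual.

1. Confirm that both conditions received the same core input, buffer and incubation. Record any IP6 carried over from the isolation buffer, since it contributes to the baseline concentration.
2. Convert the qPCR readings to copies using a standard curve for each amplicon. Check that the no-template wells are clean and note any samples outside the quantifiable range.
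3. Compare each signal with its no-dNTP control. This separates synthesis during the incubation from plasmid carryover or other DNA already present.
4. For each replicate pair, divide supplemented late copies by unsupplemented late copies. If the denominator is at the no-dNTP background, give the result as a lower bound.
5. Calculate the same ratio for early DNA. A larger effect on late products suggests that IP6 matters more for completing synthesis than for starting it.
6. Summarize the quantifiable ratios with a geometric mean and their spread, and show the copy numbers alongside. State that these replicates came from one pool, and repeat with independent preparations before generalizing beyond it.

Her proposed fold difference measures the dependence of these isolated cores on added IP6 under her reaction conditions. I would approve the analysis.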